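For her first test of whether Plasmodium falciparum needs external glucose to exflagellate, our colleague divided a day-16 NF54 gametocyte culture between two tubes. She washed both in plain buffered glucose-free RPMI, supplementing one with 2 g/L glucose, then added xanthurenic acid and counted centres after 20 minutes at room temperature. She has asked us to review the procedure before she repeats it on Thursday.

Omitting serum is the natural way to exclude its glucose, but it leaves exflagellation unreliable even in the supplemented tube, which undermines the comparison. She should repeat with 0.1% human serum in both arms, during washing as well as activation. This introduces roughly 5 µM glucose, far short of the approximately 100 µM needed for half-maximal activity, so it should permit a full response with glucose and none without. Because serum pools differ, she should verify this in at least three cultures alongside controls containing glucose and 10% serum.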